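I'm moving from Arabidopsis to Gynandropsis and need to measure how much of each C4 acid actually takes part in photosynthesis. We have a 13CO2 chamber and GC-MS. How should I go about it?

Run a 13CO2 time course and take the rapidly labelled amount of each acid as its photosynthetic pool. Total content misleads because much of the malate is vacuolar. Gynandropsis is an NAD-ME species, so expect aspartate to dominate early labelling, and measure alanine too.

Settle mature leaves for 30 min at growth light, then switch to 99% 13CO2 at the same concentration, around 420 ppm. Sample at 0, 5, 10, 20 and 40 s and 1, 2, 5 and 20 min, using four plants at a consistent time of day. The gas should exchange within a second or two, so a whole-rosette chamber may need replacing with a small cuvette. Freeze leaves while still illuminated, since these pools change within seconds.

Extract in cold methanol, chloroform and water, then methoximate and derivatise with MTBSTFA, whose M−57 ions retain all the carbons. Quantify against standard curves with an internal standard, and correct for natural isotopes, including the derivative's silicon. Oxaloacetate is too unstable to measure this way.

Plot content times the fraction of molecules carrying any label. If aspartate levels off promptly, that plateau is its active pool. For malate, even a clean plateau is an upper bound, because it can include slowly labelled, non-photosynthetic malate. If either curve keeps creeping up, fit fast and slow components and use the fast amplitude. If aspartate labels almost fully in one phase, also regress percent unlabelled malate on percent unlabelled aspartate across individual 0 to 20 s samples, taking 100 minus the intercept as the percentage of malate that is active. This assumes similar turnover of both active pools and is unproven, especially outside grasses, so compare it with your plateau and fast amplitude. Pilot one series first to check the timing.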